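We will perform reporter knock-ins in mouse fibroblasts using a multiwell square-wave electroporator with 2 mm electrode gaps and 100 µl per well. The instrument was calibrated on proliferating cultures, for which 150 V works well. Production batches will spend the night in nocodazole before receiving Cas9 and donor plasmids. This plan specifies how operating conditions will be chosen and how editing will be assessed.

We will first recalibrate the voltage on cells that have been arrested for 15 hours. Nocodazole sensitizes the cells themselves, so a different instrument offers no protection. Field strength is voltage divided by gap, making the present setting 750 V/cm, which may be lethal to most arrested fibroblasts. Our starting point will be 625 V/cm, or 125 V.

Wells will be tested at about 113, 128 and 150 V. A day later, each live count will be divided by the count from unpulsed wells with the same seeding and drug exposure. We will select for the greatest number of living transfected cells.

Prior arrest is expected to raise knock-in only modestly. Additional wells will therefore hold untreated cells with 2.8 µl of 2.5 mg/ml nocodazole per 100 µl total, pulsed at 150 V and plated without drug. This may multiply apparent knock-in severalfold, but the evidence is narrow and not consistent between labs. Solvent-matched wells will test it on our instrument, with both junctions sequenced after about ten days.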